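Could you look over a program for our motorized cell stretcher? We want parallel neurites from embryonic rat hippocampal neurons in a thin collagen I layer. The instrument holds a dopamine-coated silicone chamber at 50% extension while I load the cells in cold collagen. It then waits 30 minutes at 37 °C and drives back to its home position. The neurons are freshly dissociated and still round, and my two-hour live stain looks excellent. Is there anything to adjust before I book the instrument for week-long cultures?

Move the return stroke to about five minutes after loading, and keep the chamber at room temperature until then. Your program compresses collagen that has already set, which can kill most neurons within three days, even round ones that stain live at two hours. While collagen is partly liquid, short fibrils can apparently rotate, so the same stroke aligns the gel and spares the cells.

First, image labelled collagen in your chamber and find the earliest return that aligns well once short fibrils appear. Around three minutes is usually too soon. Then program this sequence: extend, load ice-cold collagen, hold for your calibrated time, and return home. Only afterwards, warm to 37 °C for 30 minutes and add medium. An extension of 30–40% is enough, and fibrils will lie across the motor's axis. Do not rely on a shorter stroke alone, because the safety of late release at smaller strains is unknown.

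Recast the existing cultures. Evidence for delayed death is qualitative, so check day-3 live/dead staining and metabolic activity against an unstretched chamber.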